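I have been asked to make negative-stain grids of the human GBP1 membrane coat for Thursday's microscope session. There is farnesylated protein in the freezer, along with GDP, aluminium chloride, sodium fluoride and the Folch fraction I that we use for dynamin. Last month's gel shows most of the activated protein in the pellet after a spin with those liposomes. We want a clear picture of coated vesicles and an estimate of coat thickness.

My first decision is the lipid. Activated GBP1 can bury its farnesyl groups in its own polymers, and with Folch I should expect mostly free discs and stacks beside bare vesicles. Extra PS or PI(4,5)P2 won't fix that. The gel is no reassurance, since the polymers pellet by themselves.

I'll order brain polar lipid extract, with Folch plus 25% cholesterol as my fallback. Labs have had mixed results with these lipids, so I must test our batches.

I'll mix 10 µM protein with 0.5 mg/ml of 100 nm liposomes in magnesium buffer, add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and wait 15 minutes at room temperature.

To check binding, I need Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles. With excitation at 495 nm and directly excited rhodamine emission subtracted, I590/(I590 + I520) should rise on activation.

Then I'll dilute tenfold and stain, including a sample without liposomes. I'll measure only fringes that follow a vesicle outline, expecting about 28 nm, and only if FRET agrees.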